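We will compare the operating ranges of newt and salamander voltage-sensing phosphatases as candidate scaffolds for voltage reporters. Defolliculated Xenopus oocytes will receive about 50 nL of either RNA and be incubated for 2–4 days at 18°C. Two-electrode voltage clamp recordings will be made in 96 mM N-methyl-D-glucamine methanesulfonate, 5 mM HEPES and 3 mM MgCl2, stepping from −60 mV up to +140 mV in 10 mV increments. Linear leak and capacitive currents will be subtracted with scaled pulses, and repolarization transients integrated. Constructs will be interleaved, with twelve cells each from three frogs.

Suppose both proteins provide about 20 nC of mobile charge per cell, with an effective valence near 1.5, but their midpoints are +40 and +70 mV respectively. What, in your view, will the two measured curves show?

The charge–voltage curves should be two sigmoids of similar height and steepness, approaching about 20 nC, with the newt midpoint near +40 mV and the salamander near +70 mV.

A valence of 1.5 gives a slope factor of about 17 mV, so the 10–90% ranges are roughly +3 to +77 mV and +33 to +107 mV. At +140 mV even the salamander sensor has moved about 98% of its charge, so both plateaus are defined. Almost no charge moves at or below −60 mV, leaving a suitable range for subtraction pulses.

Endogenous transients or residual capacitance would need to contribute several nanocoulombs to distort this comparison. The solution minimizes ionic currents, scaled subtraction removes linear capacitance, and native nonlinear charge is roughly a nanocoulomb or less. That small background is also shared by the interleaved groups and could not create or conceal a 30 mV separation.

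Twelve cells per construct should readily resolve the shift, with the newt scaffold operating closer to physiological voltages.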